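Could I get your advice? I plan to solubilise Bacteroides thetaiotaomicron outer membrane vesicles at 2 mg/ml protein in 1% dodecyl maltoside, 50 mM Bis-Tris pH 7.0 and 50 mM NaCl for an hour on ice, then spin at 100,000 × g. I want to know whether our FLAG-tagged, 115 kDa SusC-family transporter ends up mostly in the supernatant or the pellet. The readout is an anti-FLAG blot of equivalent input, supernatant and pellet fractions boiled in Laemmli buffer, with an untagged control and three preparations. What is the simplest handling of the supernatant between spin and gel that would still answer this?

The choice depends on whether anything in your supernatant needs concentrating or removing before it meets SDS. On concentration, you start at 2 mg/ml, so ten microlitres represents twenty micrograms of starting vesicle protein. That is already a normal load for an anti-FLAG blot. If you can see the transporter in the input, you will see it in an equivalent volume of supernatant whenever most of it has dissolved.

Dodecyl maltoside is the next candidate, because nonionic detergents form mixed micelles with SDS. Adding one volume of fourfold Laemmli buffer to three of sample leaves 0.75% maltoside against roughly 2% SDS, which should denature the protein comfortably. Those micelles, along with the vesicles' lipids and lipooligosaccharide, mainly disturb the region near the dye front, far from a 115 kDa band. Your Bis-Tris and salt are also too dilute to cause meaningful trouble with stacking.

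Boiling can aggregate very hydrophobic helical membrane proteins, but a SusC transporter is an outer membrane beta barrel. Heating in SDS is the usual way to unfold it and collapse folded and unfolded forms into one band, so your treatment suits this target. The untagged control will identify any unrelated band that the antibody recognises.

What could actually distort the answer is unequal recovery between fractions. Precipitation, dialysis or a spin concentrator would each give the supernatant an extra opportunity to lose protein, making the transporter look less soluble than it is. Your equivalent loading already lets you see whether supernatant and pellet together account for the input, and three preparations are enough for a judgement about where most of it goes.

Simply draw off the supernatant without disturbing the pellet, mix an aliquot directly with concentrated Laemmli buffer, boil it and load it beside the matching input and pellet fractions. It needs no cleanup or concentration, and I would be very surprised if direct loading left you unable to call the result.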